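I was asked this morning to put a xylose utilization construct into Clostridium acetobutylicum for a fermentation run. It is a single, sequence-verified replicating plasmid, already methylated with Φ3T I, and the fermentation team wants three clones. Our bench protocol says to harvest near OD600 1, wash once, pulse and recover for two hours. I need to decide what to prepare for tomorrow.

Will yield limit me? It would with a library or a non-replicating vector. Then I would grow five times the volume, collect at OD600 0.2–0.25 and wash twice, checking the gain with a control plasmid because it has been inconsistent between labs.

But this job needs just three clones of a plasmid that replicates. Even a thousand transformants per microgram leaves plenty to spare. I will follow our bench protocol as written, include a no-DNA control, restreak several colonies and hand over three that I have confirmed by PCR.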